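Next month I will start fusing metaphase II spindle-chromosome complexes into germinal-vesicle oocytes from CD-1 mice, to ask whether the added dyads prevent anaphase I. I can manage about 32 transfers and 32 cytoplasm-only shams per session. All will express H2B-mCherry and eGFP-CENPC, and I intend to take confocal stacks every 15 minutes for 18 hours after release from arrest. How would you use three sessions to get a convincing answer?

Put only half of your cells on the microscope. Expect most filmed transfers to align their chromosomes on one spindle and then miss anaphase, with frequent failures among filmed shams too. Without imaging, that block is absent. Movies of both groups cannot isolate the transfer's effect, because the groups need not respond equally to being filmed.

In each session, randomly assign 16 transfers and 16 shams to the confocal, and leave the other 16 of each, also reporter-injected, in the incubator. At 18 hours, score polar body extrusion in all four groups, then make spreads to confirm that chromosomes segregated. Three sessions will give you 48 cells per group, but examine each session separately as well.

Keep the arrested movies, since they still reveal dyad orientation. If you need footage of anaphase, try reducing the light or improving the chamber first, and see whether division returns, as neither is a proven remedy.

Answer your question from the incubator transfers and shams, and describe any arrest limited to the confocal as a failure under live imaging.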